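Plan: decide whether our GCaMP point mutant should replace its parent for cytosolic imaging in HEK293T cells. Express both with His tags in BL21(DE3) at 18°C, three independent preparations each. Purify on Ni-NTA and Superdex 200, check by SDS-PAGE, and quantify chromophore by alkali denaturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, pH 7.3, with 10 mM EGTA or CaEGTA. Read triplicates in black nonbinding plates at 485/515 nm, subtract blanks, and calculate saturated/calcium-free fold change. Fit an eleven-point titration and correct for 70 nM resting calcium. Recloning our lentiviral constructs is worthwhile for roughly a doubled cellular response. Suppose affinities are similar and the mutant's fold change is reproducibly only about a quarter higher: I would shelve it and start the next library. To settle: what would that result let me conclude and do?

The sensor in this assay folds slowly in bacteria at 18°C, is separated from aggregates and binding partners, and is read in dilute buffer, presumably at room temperature. The sensor that matters must fold at 37°C and work in crowded cytosol. Shelving the mutant assumes that its advantage over the parent survives that move roughly unchanged.

The purified comparison itself looks reliable. Ten millimolar EGTA overwhelms calcium binding by 1 µM protein, nonbinding plates limit adsorption, and chromophore measurement accounts for unequal maturation. Similar affinities and the correction for 70 nM calcium also make different resting occupancy an unlikely hidden advantage, at least in this buffer.

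That correction, however, uses a curve measured outside the cell. In cytosol, the sensor continually encounters roughly 0.5 to 1 mM free magnesium and proteins that can engage its calmodulin or target peptide. These conditions, together with the higher temperature, can shift both calcium binding and the balance between dim and bright states. Fold change is especially sensitive because its denominator is a small resting fluorescence. Poorly folded or truncated molecules that fluoresce without responding would also raise the cellular baseline, whereas purification may remove them.

Such effects need not cancel between variants, since a point mutation could alter exactly these properties. As a rough illustration, purified fold changes of 40 and 50 could become 10 and 20 in cells if the mutant better preserved its dim state. Nothing shows that this happens here, but repeating the buffer measurement cannot exclude it.

The result would support a gain of about a quarter in buffer, while leaving a real risk of discarding a useful cellular sensor. One step should be added before shelving: transiently express both variants in HEK293T cells and compare their responses from rest to a matched stimulus and ionomycin saturation at 37°C, recloning only if the response roughly doubles. Doubling is probably the less likely outcome, but it is fairly certain that the purified assay cannot settle the decision.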